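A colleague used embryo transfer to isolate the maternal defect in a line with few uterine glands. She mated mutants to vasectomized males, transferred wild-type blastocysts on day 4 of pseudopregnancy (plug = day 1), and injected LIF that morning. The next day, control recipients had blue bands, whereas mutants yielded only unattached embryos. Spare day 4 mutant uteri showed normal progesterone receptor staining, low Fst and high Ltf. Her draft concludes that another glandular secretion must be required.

Low Fst alongside high Ltf suggests that these recipients were incompletely primed by progesterone when LIF arrived. Transfer controls for embryo quality, but matching recipients by plug date does not match their receptivity. A uterus with a weak progesterone response may be ready a day later, after the injected protein has cleared. The experiment therefore cannot yet show that another secretion is needed.

She should begin by measuring Ihh, Hdc, Fst and Ltf in pseudopregnant mutants on days 4 and 5 against day 4 controls. Convergence on control values would indicate a shifted window. If the progesterone targets never recover, later treatment is unlikely to help. This check is essential because the supporting evidence comes from one mutant line, and her recipients may differ.

If the lag is one day, she should have blastocysts in place and give 50 µg LIF intraperitoneally at 09:00 on day 5. Blue dye and collection follow on day 6, with COX2 staining to confirm attachment. Mutants receiving identical transfers and vehicle must be collected that day too, since some may implant unaided. A day 4 LIF group, if affordable, would demonstrate the shift.

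Next, she should compare day 7 rescued mutants with day 6 controls for Bmp2, Wnt4 and vessels within the normally avascular primary decidual zone. A full set of sites can conceal poor decidualization.

If decidua are defective, induced diapause will test whether they need longer priming. Naturally mated females of both genotypes would avoid an extra surgical procedure. She should ovariectomize on the morning of day 4, give 2 mg progesterone subcutaneously daily from day 5 until collection, and give 25 ng estradiol subcutaneously plus 50 µg LIF on day 9. Attachment is scored on day 10 and decidualization on days 11 and 13. Even complete recovery would leave open whether glands are needed to reach term.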